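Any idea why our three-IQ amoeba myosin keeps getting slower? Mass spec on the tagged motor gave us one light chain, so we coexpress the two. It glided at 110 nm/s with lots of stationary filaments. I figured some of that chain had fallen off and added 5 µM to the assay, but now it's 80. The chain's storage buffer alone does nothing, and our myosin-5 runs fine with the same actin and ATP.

I suspect the neck needs a second kind of light chain, probably calmodulin, and the one you added is occupying its site. Three IQs needn't bind the same protein. If one was empty or held loosely by calmodulin from the expression host, you'd start with a weak lever and stalled filaments. At 5 µM, your chain could displace that calmodulin or bind the wrong IQ without supporting it properly. A single mass spec hit doesn't exclude this, because washing selects for the tightest binder and can remove calmodulin even when it normally fills most of the sites.

The quickest test is to run one motor prep with no addition, 5 µM calmodulin, 5 µM of your chain, and both together. Preincubate for about 15 minutes, keep the chains in the final solution, and include 1 mM EGTA. Score the fraction moving as well as speed. If calmodulin helps or reverses the inhibition, coexpress it, preferably the amoeba's own. Then titrate it from 0 to 10 µM, keep a saturating amount in purification and assay buffers, and supply your original chain by coexpression alone.

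A negative result still leaves a specialized light chain, which several amoeba myosins use. To find it, pull down a tagged construct containing the whole neck from the amoeba itself, with brief washes, and compare it with one lacking the IQs. Run this in 1 mM EGTA and separately in 1 mM calcium, since a chain may survive the washes in only one. Search for small EF-hand proteins, including single-peptide hits, then add back or coexpress the candidates. Check your existing mass spec data this way first, since it costs nothing.

The next possibility is that the added protein contains aggregates or a contaminant that tethers actin, which the buffer control wouldn't reveal. Add 5 µM to your myosin-5 assay, with its usual calmodulin present. If that slows too, gel filter the chain or spin it at 100,000 g for 20 minutes and retest.

Finally, if 110 and 80 were measured on different days, the motor may simply be aging, and the no-addition chamber will show it. In that case, use a fresh aliquot, pellet dead heads with actin and 2 mM MgATP, and block the remainder with about 1 µM sheared unlabeled actin.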